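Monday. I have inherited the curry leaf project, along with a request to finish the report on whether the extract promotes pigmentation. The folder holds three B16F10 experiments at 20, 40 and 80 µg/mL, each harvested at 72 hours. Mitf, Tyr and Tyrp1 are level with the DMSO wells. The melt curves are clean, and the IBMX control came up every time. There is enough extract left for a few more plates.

I trust the measurements, but what could these wells have detected? They held only melanoma cells, with no keratinocytes feeding them αMSH. If curry leaf merely turns up the response to that signal, I could easily get these flat lines. IBMX raises cAMP by itself, so it tells me nothing about that possibility.

I therefore need a hormone dose just short of doing anything. I will bracket 0.2 nM and take the highest concentration that leaves transcripts, tyrosinase and melanin unmoved. Then I will cross the three extract doses and DMSO with its presence or absence, keeping 20 nM αMSH as my positive control. The comparison that counts at 72 hours is extract plus low hormone versus low hormone alone, supported by the ANOVA interaction on ΔCt.

If that is positive, I will check enzyme activity and melanin, with blanks for the extract's color. I could also try HaCaT co-culture, using five keratinocytes per B16F10 cell and mouse-specific primers.

The precedent is slim, and the extract may really do nothing. Still, I will not write "inactive" before that plate is read.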